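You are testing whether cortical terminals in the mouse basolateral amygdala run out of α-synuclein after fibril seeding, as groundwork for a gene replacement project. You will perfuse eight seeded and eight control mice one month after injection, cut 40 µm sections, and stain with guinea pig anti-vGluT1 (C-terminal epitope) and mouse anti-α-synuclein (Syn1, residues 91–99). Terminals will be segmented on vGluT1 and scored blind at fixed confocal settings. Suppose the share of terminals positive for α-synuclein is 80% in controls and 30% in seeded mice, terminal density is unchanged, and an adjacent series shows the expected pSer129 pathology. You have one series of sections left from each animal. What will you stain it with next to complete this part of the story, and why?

Positive terminals fall from 80% to 30%, while terminal density holds and pSer129 pathology appears. The inviting reading is that inclusions have drawn α-synuclein out of the terminals, and that the last series should simply show where it went.

Several worries can be set aside. Loss of terminals is a poor explanation when their density is unchanged. Segmenting on vGluT1 avoids selecting terminals by the protein you are measuring, and blind scoring at fixed settings limits bias. Poor penetration into 40 µm sections, or background from a mouse primary antibody, should affect both groups broadly alike.

What could selectively darken seeded terminals while leaving the protein there? Syn1 needs access to residues 91–99, which lie at the edge of the tightly packed fibril core and partly within it in many folds. Aggregation could hide that site in fixed tissue. A terminal containing aggregated α-synuclein would then score as empty, and the error would occur only in seeded mice.

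That is a serious possibility, because your treatment is designed to cause exactly that structural change. The adjacent pSer129 series shows that pathology exists, but does not tell you what the Syn1-negative terminals contain. Nor would more pSer129 staining alone settle it, since unphosphorylated protein would be missed. The distinction matters for replacement, because adding α-synuclein to terminals that retain seeds could feed aggregation.

I would use the last series for vGluT1 together with a knockout-validated rabbit antibody to total mouse α-synuclein, recognising the exposed C-terminal tail regardless of Ser129 phosphorylation, and score terminals as before. As a check, confirm that it lights up inclusions in the seeded sections, since trimming of the tail could also hide protein. If terminals remain dark while inclusions stain, depletion becomes much more convincing. If positivity returns towards control levels, the protein is still present in a form Syn1 misses. I cannot confidently predict which you will see, but I am confident this is the best use of the remaining tissue.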